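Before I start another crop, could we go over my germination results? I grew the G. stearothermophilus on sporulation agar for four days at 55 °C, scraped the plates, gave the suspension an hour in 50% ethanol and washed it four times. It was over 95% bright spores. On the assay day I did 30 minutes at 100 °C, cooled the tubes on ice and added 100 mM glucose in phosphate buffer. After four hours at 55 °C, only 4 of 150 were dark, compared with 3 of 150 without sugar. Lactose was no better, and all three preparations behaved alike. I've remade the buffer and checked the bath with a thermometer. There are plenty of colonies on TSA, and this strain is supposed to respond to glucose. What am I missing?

I suspect the ethanol followed by boiling. Either alone activates these spores, but heating after ethanol can almost abolish germination in sugars, even with washes in between. Use only one.

- Before growing more, test unheated spores from your existing stocks beside boiled ones, with and without filter-sterilised glucose. If only the unheated ones respond, drop the boiling.
- If neither responds, try unheated spores in 0.2 M sodium nitrite, pH 8, for about 17 hours at 30 °C, then wash and retest.
- Put some of each into tryptic soy broth too. Darkening only in broth suggests they need more than sugar, so try adding L-valine.
- If you need another crop, give half ethanol alone and half cold water washes followed by boiling. Keep whichever works better, and use a Histodenz gradient if debris persists.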